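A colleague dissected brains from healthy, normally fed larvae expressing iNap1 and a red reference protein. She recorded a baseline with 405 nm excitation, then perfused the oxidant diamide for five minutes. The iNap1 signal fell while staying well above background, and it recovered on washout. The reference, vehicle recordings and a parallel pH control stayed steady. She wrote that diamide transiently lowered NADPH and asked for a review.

A hasty rejection of this dimming as sensor failure would discard a real response. That concern arises when antioxidant metabolism has been impaired for days or weeks, which can leave redox sensors dark regardless of their analyte. These brains were healthy until a five-minute exposure, and the signal came back afterward. Her usual reading is therefore right. She should subtract background, divide iNap1 by the reference, normalize each brain to its baseline, and compare the change with vehicle, treating each larva as one replicate. The conclusion can stand as written.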